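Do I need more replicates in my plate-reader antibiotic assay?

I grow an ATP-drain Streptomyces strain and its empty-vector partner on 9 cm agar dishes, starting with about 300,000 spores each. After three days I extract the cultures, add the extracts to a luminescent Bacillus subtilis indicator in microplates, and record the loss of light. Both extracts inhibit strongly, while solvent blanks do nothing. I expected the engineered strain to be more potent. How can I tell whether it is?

Best answer: Change the cultures you extract before adding replicates. At your seeding density, the empty-vector strain may have turned on its own antibiotics, probably because the crowded mycelium ran short of nutrients. That resembles what the ATP drain does, and it narrows the gap before anything reaches the reader.

Set up both strains at 10³, 10⁴ and 10⁵ viable spores per dish, treating 10³ as your main comparison. The series is your own test of this explanation, which rests on sparse evidence and has had mixed results between labs.

Hold the medium at 20 mL of R2YE, leave out the added phosphate, and harvest after 72 hours at 28 °C. If the control still inhibits strongly, reduce the spores or harvest earlier. Read serial dilutions of each extract so that complete inhibition cannot hide a difference, and relate potency to dry biomass from parallel cellophane cultures.

Once you have steady growth and a weakly active control, confirm with fresh cultures. Follow up any apparent tie by LC-MS. Heavy seeding may still be useful later, when you want to collect material.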